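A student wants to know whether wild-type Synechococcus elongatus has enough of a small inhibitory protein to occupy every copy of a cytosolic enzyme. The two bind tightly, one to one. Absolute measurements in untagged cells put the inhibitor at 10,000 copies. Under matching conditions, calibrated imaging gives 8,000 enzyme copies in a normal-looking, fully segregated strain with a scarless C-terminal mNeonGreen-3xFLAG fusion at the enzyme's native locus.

1. Can the inhibitor occupy all of the enzyme in wild-type cells?

It probably cannot. Comparing 10,000 with 8,000 suggests a surplus, but the enzyme was counted in a different strain. Proteins tagged this way in S. elongatus typically fall to around half their usual level. Dividing 8,000 by 0.5 gives about 16,000 native copies, so at most about 60% could be bound.

2. Would better calibration, or a normal enzyme-to-inhibitor ratio in the tagged strain, justify using 8,000?

Neither would. Perfect calibration would only count the depleted pool more exactly. An untagged partner can also fall along with a tagged protein, leaving their proportions unchanged.

3. How could the student make the conclusion secure?

The halving is a rule of thumb with sparse support, and if this enzyme escaped it, the answer would reverse. She should therefore analyze about four matched whole-cell lysates per strain by mass spectrometry. After normalizing to the bulk proteome, she should calculate the tagged-to-wild-type ratio for the enzyme's shared native peptides and divide 8,000 by it.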